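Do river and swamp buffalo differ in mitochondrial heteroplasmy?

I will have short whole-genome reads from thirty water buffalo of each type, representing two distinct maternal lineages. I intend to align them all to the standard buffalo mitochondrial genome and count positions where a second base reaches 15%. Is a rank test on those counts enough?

Using one reference is customary, but it can manufacture the difference you are testing. In donkeys, the same reads give far more mixed coding-region sites against the other clade's reference than against their own, despite strict filtering. Treat that as an open risk in buffalo.

Assign lineages from a coding-region tree, then map a few animals per lineage to both river and swamp references with identical settings. If the bias applies, each will score lower on its own. Keep the standard reference if counts barely move. Otherwise, remap every buffalo to its own lineage's reference and run your test on those counts.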